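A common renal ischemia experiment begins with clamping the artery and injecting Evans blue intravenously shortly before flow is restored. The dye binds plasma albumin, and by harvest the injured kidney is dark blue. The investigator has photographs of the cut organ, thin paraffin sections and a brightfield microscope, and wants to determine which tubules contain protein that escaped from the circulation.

Visible color depends on dye concentration multiplied by light path. A section is only micrometers thick, and processing may also remove dye. Neither explanation has been tested here, but leaked dye can become invisible while blood that arrived after injection stays blue.

It follows that blue in sections traces reperfusion, and the photographs show gross leak. Locating that leak requires detecting the protein, which fixation retains. Therefore, immunostain for albumin and calculate, by zone, the percentage of tubules with luminal or diffuse cytoplasmic staining, excluding vessels and small reabsorption droplets.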